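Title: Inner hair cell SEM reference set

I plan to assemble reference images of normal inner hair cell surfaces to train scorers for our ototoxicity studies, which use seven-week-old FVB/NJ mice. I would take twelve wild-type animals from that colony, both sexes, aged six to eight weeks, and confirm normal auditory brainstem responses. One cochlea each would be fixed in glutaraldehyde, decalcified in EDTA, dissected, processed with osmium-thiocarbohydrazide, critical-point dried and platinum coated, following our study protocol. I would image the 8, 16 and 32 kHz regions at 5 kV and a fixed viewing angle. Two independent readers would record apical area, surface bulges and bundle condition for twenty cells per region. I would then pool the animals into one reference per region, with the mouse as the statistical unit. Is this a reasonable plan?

A useful reference has to match the study animals and sample each location narrowly, so we can check the scales involved. Mouse hearing begins at about two weeks, and inner hair cell bundles are essentially mature by three to four. Animals aged six to eight weeks are beyond that rapid change and within a week of the study age. FVB/NJ mice have early retinal degeneration, but that does not imply cochlear damage, and the brainstem responses screen for unexpected hearing loss.

Along the cochlea, twenty inner hair cells at roughly eight to ten micrometers each occupy about 0.2 millimeters. An octave spans roughly a millimeter, so the three samples are well separated, with room to work around a dissection tear. We get 240 cells per region from twelve mice. That would poorly define very rare abnormalities, but it is ample for teaching ordinary appearance, and regional references preserve the normal gradient in bundle shape.

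Preparation could have larger effects. A rough linear shrinkage of 15 percent during drying would reduce apical area by nearly 30 percent, and fixation can produce surface bulges. Those would matter if we were claiming living dimensions or calling every bulge an injury. Here the study specimens undergo the same protocol, and recording bulges in healthy ears shows scorers the background they should expect. A few nanometers of platinum are small beside stereocilia several hundred nanometers wide, while osmium impregnation and coating should control charging at 5 kV. The fixed viewing angle limits differences in foreshortening.

Pooling could hide distinct subgroups, but we have little reason to expect large surface differences by sex or age among these young, normally hearing colony mates. Taking one cochlea each and analyzing by mouse also preserves the variation between animals.

I would go ahead as planned. I am fairly confident that the risk of a misleading reference is low, because the colony, age and preparation match the material your scorers will assess.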